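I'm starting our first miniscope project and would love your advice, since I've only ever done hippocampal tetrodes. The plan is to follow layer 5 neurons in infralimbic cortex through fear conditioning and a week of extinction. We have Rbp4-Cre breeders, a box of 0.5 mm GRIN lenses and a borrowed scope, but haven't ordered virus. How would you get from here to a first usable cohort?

I'd order AAV1 or AAV9 Syn-FLEX-jGCaMP8m now and run a small expression pilot while the colony grows. Inject three or four Cre-positive adults with 300 nl at about 2 × 10^12 or 5 × 10^12 vg/ml, starting near AP +1.7, ML 0.3 and DV -2.8 mm from bregma. At four weeks, choose the lowest dose giving a well-filled layer 5 band with dark nuclei. Cre patterns vary across cortex, so if infralimbic labeling is thin, use CaMKII-driven GCaMP and accept less layer specificity. Rbp4-Cre can also label some layer 2/3 cells here. That may not hold in your mice, so counterstain the pilots for calbindin, which marks layer 2/3, and aim your lenses lateral to that band.

Meanwhile, practice implants and check that your lenses suit the scope and are long enough, ideally about 6 mm. For the cohort, inject and implant in one surgery. A 0.5 mm lens needs no aspiration: make a track with a fine needle, avoiding the sagittal sinus, and lower at 100 to 200 µm per minute to about 200 µm above the injection. Secure it with Metabond and cover it with silicone. Baseplate at four to five weeks while watching the live image, giving hazy fields another two. Implant ten to twelve mice, expecting perhaps half to be usable at first.

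Habituate them to the tether for three days. A reasonable protocol is three to five 30 second tones ending in a one second, 0.5 to 0.7 mA shock, followed by 15 to 20 tones daily in a different context. Record at 20 Hz with the lowest workable LED power, keep sessions near 30 minutes, and synchronize everything by TTL. Score freezing with pose tracking, since cable movement fools pixel-based measures.

Extract cells with CNMF-E and match days with CellReg, keeping each mouse's focus fixed. A few dozen cells per animal is respectable. Compared with tetrodes, you'll miss many single spikes and see pauses poorly.

Run one mouse through everything, including analysis, before the rest. Each animal is only naive once, and the first shock is when loose baseplates and cables show themselves.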